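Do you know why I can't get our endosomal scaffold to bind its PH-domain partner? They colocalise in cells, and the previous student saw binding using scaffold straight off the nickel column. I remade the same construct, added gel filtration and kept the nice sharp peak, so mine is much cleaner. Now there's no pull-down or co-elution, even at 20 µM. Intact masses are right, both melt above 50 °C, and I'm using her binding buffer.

I suspect gel filtration removed the form that binds. Run fresh nickel eluate over the column, then do pull-downs with the input, your sharp peak and the other fractions, including the void, with empty-bead controls.

1. If earlier fractions bind, you probably discarded an oligomer that provides avidity. Keep that pool, or cluster your scaffold with a GST fusion.
2. If only the input binds, or adding fractions back rescues your peak, suspect a co-purifying lipid or nucleic acid. Treat the eluate with nuclease, and try your clean proteins on liposomes with and without 5% PI3P, since they may need a membrane to meet.
3. If only void material binds, and it also captures an unrelated protein, her result was probably sticky aggregate.

If nothing binds, try a co-IP from cells, because colocalisation needn't mean direct contact.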